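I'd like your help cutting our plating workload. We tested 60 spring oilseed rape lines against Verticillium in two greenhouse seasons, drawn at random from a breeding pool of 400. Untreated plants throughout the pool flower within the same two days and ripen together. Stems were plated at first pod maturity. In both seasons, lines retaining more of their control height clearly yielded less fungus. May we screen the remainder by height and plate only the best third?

Yes, that is a reasonable first screen. Selection on height can backfire when lines differ in development time, because slow lines may be both more stunted and less colonised. Your pool flowers and ripens together, so that route is effectively absent, and you can use the relationship as you found it.

Grow the remaining lines in randomised blocks, with inoculated and mock plants in each block and the same reference lines in every batch. Divide each line's mean inoculated height by its mean control height so that naturally short lines are not penalised.

Before fixing the cutoff, apply it to the 60 lines already tested and count how many of the least colonised would have survived. If keeping a third loses too many, keep half.

Then rank the new lines within each batch, plate the shortlisted ones at first pod maturity, and make the final choice on those colonisation scores. Retest the finalists in another season. When they go to the field, assess stem colonisation directly, since greenhouse stunting may not show there.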